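When does a second result really add evidence? I've been reading that antibody-based maps of protein binding can miss occupied DNA near transcription starts, possibly because the initiation machinery blocks access. Another map made on that principle tends to leave the same gaps, making the absence look established.

Calcium imaging offers a companion case. Two drugs can both indicate that a neuron's calcium comes entirely from internal stores, while a direct uptake assay reveals entry from outside. This can happen if both drugs are judged only in cell bodies, probably because entry occurs mainly on dendrites. Each pair of tests has a single way to fail.

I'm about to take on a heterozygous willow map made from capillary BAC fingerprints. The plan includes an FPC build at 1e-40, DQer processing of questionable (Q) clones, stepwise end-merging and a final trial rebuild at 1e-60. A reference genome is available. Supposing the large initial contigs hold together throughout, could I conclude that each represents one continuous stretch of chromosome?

I would have three approvals drawn from one observation, all vulnerable to anything that distorts it. The build is my first binding map, and the DQer and rebuild are its repeats. Unrelated clones with enough bands in common would satisfy them all. I could conclude that band sharing is strong, but claiming continuity might certify chimeras.

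In grapevine, false joins can arise in that first stringent build rather than during merging, and most survive 1e-60. The DQer leaves their Q clones in place. Since labs disagree about how general this is, I must find out for willow.

I'll order contigs by remaining Q fraction and investigate from about 20% upward, however stable they seem. Repeat-masked BAC ends aligned to the reference will be my equivalent of the uptake assay. Random low-Q contigs will get the same test, to show whether the ranking is useful. Where at least two clones anchor to each of two chromosomes, I'll split manually according to the anchors.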